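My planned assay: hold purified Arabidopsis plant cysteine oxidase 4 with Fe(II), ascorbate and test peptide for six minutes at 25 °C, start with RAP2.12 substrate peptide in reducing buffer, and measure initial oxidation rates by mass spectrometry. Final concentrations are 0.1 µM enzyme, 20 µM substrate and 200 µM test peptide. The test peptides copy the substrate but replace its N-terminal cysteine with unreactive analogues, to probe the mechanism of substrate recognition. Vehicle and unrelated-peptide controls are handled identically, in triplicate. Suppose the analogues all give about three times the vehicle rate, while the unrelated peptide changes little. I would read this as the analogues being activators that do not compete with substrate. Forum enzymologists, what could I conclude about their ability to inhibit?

To read a threefold higher rate as activation, I need the product signal to be comparable and the same amount of working enzyme to be present when substrate arrives. Triplicates address scatter, and the unrelated peptide argues against a generic carrier effect. The analogues lack the reactive cysteine, so they should not generate the oxidized product themselves.

Equal working enzyme is less secure. I know that 0.1 µM goes in, but it then spends six minutes with Fe(II), ascorbate and oxygen, without substrate. That mixture can generate reactive oxygen species and damage an iron enzyme. An analogue occupying the active site could protect it, while vehicle and unrelated peptide would not. Identical handling cannot remove that difference.

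Is the size plausible? Full protection would give a threefold advantage if the vehicle enzyme fell to one third of its activity in six minutes, a half-life just under four minutes. Nothing stated excludes that. Faster decay could even conceal inhibition, since six times as much surviving enzyme working at half speed also gives three times the rate.

Would a tenfold excess over substrate have forced competition to show? Not necessarily, because that depends on the inhibition constant and Km, and a rapidly exchanging analogue can protect during the hold and then yield to substrate. True activation remains possible, but close substrate mimics are more naturally expected to bind the substrate site.

I therefore cannot conclude that these analogues activate or that they fail to inhibit. They may be competitive inhibitors that preserve the enzyme. I would repeat the assay without the hold, adding fresh enzyme last to substrate, analogue and freshly added cofactors, alongside the six-minute version. Loss of the enhancement, with a higher vehicle rate, would indicate protection. I would then judge competition by varying analogue and substrate concentrations in the enzyme-started assay.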